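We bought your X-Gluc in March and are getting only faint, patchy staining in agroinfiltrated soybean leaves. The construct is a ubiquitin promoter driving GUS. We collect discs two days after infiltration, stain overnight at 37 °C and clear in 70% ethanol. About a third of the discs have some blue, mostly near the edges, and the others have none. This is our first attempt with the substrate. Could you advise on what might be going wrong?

The likeliest cause is poor penetration of the stain, since blue edges suggest it is entering only at the cut. Weak transformation, common in soybean, may explain the blank discs.

1. To improve penetration, treat discs with ice-cold 90% acetone for 20 minutes and rinse in buffer. Vacuum infiltrate the stain for five minutes, three times or until they look water-soaked, then incubate overnight. Use 1 to 2 mM X-Gluc in 100 mM sodium phosphate at pH 7, with 10 mM EDTA, 0.1% Triton X-100 and 0.5 mM each of potassium ferricyanide and ferrocyanide.
2. To improve transformation, vacuum infiltrate young leaves at OD600 0.5 to 0.8 with 200 µM acetosyringone, and sample fully soaked areas after three to four days. Check the promoter too, as maize ubiquitin is often weaker in dicots.
3. Degraded substrate is less likely, given that you see some blue. Store it dry and dark at minus 20 °C, and dissolve it freshly in DMF.

To tell these apart, slice some discs into strips and stain them alongside known GUS-positive tissue. Blue along every new cut points to penetration, while blank strips with a good control point to expression. If the control fails in fresh stain, send us the lot number.

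Should soybean leaves remain stubborn, test the construct in Nicotiana benthamiana or soybean hairy roots.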